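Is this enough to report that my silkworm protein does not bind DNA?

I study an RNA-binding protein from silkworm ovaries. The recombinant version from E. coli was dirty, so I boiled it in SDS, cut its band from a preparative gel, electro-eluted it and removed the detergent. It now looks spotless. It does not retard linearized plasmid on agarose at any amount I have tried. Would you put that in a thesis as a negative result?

Most people would take one band after SDS purification as proof of purity, but that only addresses other proteins. Host RNA can come through boiling, electrophoresis and elution, and then hide DNA binding.

To find out, incubate three 500 ng samples at 37°C for 30 minutes with buffer, 2 units of DNase I, or RNases A and T1 (0.5 and 20 units). See which enzyme removes which band on stained 1% agarose.

The decisive test is to repeat your titration with RNase-pretreated and mock-treated protein in neighbouring lanes. Load plasmid with RNase alone at every dose carried over. Also load both protein samples without plasmid, because host DNA survives digestion and can imitate a shift.

Write up a negative only if the treated protein is still soluble, shows no RNA by gel, and reads roughly 0.5–0.7 at A260/280 after fragment cleanup. Otherwise, try anion exchange or column washes with 4–8 M urea followed by refolding. Nobody knows how common this masking is, and removing RNA will not repair misfolding, so check RNA binding with an aliquot that never received RNase.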